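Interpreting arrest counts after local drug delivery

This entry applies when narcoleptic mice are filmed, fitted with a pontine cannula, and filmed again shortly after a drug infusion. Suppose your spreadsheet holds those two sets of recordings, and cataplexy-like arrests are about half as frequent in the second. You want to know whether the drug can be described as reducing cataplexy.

1. Withhold that description. Pontine cannulation plus vehicle alone can nearly eliminate arrests, for unknown reasons. A drug could raise them severalfold over vehicle and still leave them below the preoperative count.

2. Record four to six of your implanted mice without infusion and after vehicle, ideally twice each, choosing animals with reliable arrests before surgery. The loss may be much smaller with some targets or handling, so you need your own figure. Log wheel running too, because inactivity might contribute.

3. Give drug and vehicle to the same mice in random order, four or five days apart. Match volume, infusion speed, handling and clock time so that only the drug differs.

4. Subtract each mouse's vehicle count from its drug count. This is the comparison that measures the drug, whereas the preoperative comparison also includes the whole procedure.

5. Check that there was room for a decrease. Report suppression only if vehicle leaves frequent arrests and the drug reliably lowers them. If vehicle leaves almost none, test suppression by another route.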